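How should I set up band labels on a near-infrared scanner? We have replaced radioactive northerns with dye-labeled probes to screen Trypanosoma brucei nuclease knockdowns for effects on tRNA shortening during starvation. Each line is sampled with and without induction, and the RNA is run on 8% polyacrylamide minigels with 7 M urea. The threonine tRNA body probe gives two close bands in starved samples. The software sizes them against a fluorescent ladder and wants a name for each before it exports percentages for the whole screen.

Nearly equal-sized tRNAs do not always migrate in order of length. On your gel type, threonine tRNA from starved T. brucei runs slightly above the intact form when it has lost its 3′ CCA tail, despite being three nucleotides shorter. Residual folding may be responsible, though that is not established. Changing the detector does nothing to this order, so ladder-based labels could make a knockdown that prevents trimming seem to promote it.

Establish the labels in the parental line first.

1. Run fed, starved and refed RNA together. Expect the upper band after about two hours in buffered saline, and expect it to disappear quickly with refeeding.
2. Test the ends, which is the most important step. Deacylate the RNA, then ligate an adapter with a splint that demands a complete tail. Only the intact band should shift. Alternatively, supply CCA-adding enzyme with CTP and ATP. The trimmed band should move to the mature position, which here means downward.
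3. Sequence the same samples and count complete, partial and missing tails. The tail is not encoded in the genome, so make sure your alignment retains it. Tailless reads should rise with the upper band, although library bias prevents an exact match.
4. Rule out other upper bands. A shift due to charging vanishes after mild alkaline treatment, and a precursor hybridizes to leader or trailer probes.
5. Use matched transcripts with and without the tail as markers in place of the ladder. They are only supporting evidence, because they lack native modifications.

When the end test, sequencing and time course agree, enter the names manually and export trimmed / (trimmed + intact), using background-subtracted signals. Leave out the 3′ half near 37 nucleotides, which can linger for up to two hours after refeeding.

If you extend the screen to another tRNA or gel recipe, determine the order again.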